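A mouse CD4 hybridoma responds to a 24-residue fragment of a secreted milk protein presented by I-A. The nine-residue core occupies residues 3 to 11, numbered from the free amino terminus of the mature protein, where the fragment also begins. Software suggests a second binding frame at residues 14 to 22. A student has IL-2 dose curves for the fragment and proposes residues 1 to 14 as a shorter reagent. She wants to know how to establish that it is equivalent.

Suppose that loading is saturable and IL-2 roughly tracks the number of correctly loaded complexes. Occupancy then takes the form dose / (K + dose). Adding background and a scale gives response = baseline + (maximum − baseline) × dose / (EC50 + dose). A cut that reduces productive presentation can raise the fitted EC50, lower the maximum, or do both.

Such losses can arise when a class II peptide is trimmed to two residues before its core. Native residues three and four positions upstream may contribute severalfold to potency, so a core beginning at n normally calls for a start at n − 4.

Here n is 3, and the mature protein itself begins at residue 1. Those outer positions exist in neither the protein nor the active fragment. The proposal removes nothing upstream, so that loss cannot occur, and there is no flank to restore.

She should order residues 1 to 14 as planned, keeping the free amino terminus. To check the downstream cut, she should titrate it alongside the parent and accept it if both fitted values agree across repeated experiments.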